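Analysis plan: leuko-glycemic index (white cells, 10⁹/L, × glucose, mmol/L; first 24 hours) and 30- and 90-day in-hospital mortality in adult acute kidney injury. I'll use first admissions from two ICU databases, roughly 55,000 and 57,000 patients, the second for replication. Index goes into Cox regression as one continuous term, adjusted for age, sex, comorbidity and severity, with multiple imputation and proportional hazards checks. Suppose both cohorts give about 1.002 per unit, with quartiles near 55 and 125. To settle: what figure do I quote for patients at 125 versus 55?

The arithmetic is simple: 125 and 55 are 70 units apart, so the model implies a hazard ratio of 1.002 to the power 70, or about 1.15. Rounding matters somewhat, since 1.0015 to 1.0025 gives about 1.11 to 1.19, but using the unrounded coefficient solves that.

The larger issue is whether one slope describes this interval. The index is a product of two right-skewed measurements. Half the patients lie between 55 and 125, but a white count of 40 with glucose of 20 gives 800, and leukaemia can give thousands. Such values have great leverage on a linear term. If risk rises through the common range and then levels off, the tail flattens the fitted slope. At the other end, leukopenia and hypoglycaemia both carry high mortality, so the curve may also turn upward at low values.

These bends are plausible enough to change the figure materially. As an illustration, a true ratio of 1.3 across the middle half could coexist with an overall slope of 1.002, as could a nearly flat middle with risk rising later. Agreement between databases offers little protection, because similar distributions would reproduce the same distortion. Proportional hazards checks examine constancy over time and do not test linearity in the index.

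No dependable figure for 125 versus 55 can therefore be quoted from this coefficient alone. The value 1.15 is only what the straight-line assumption implies, and tail leverage makes an underestimate quite plausible. The model should be refitted with a restricted cubic spline of four or five knots and the same covariates, checking sensitivity to extreme values. The figure to quote is that curve's adjusted hazard ratio at 125 versus 55, with its confidence interval, in each cohort.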